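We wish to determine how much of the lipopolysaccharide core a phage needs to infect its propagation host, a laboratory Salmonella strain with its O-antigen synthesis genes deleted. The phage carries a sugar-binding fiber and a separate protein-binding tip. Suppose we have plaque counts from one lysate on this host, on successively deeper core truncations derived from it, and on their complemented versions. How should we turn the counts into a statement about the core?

A plate receiving volume V of a lysate with concentration C, diluted to a fraction d, is expected to show N = C × d × V × p plaques, where p is the chance that a particle forms a plaque on that strain. The apparent titre is therefore T = N/(d × V) = C × p. One lysate serves all strains, so C cancels, and the efficiency of plating is T(mutant)/T(parent) = p(mutant)/p(parent).

This ratio reflects everything that the mutation changes. With a smooth parent, truncation removes O-antigen as well as core sugars, and access to a protein can make up for a lost sugar, as with Gifsy-1 on Typhimurium. A ratio near one would then be ambiguous.

Our parent has no O-antigen to lose, so that second change is absent and the ordinary reading holds. Calculate each ratio and order the mutants by core length. Treat sugars removed without a drop as unnecessary for plaquing on this host. Where the ratio collapses and complementation restores it, conclude that infection of this rough host needs that part of the core.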